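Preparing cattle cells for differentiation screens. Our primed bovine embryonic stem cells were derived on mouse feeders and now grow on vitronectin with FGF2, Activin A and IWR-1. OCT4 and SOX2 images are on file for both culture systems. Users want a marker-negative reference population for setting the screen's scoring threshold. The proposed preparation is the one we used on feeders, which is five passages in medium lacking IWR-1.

Marker loss after inhibitor withdrawal depends on what surrounds the cells. IWR-1 appears to oppose WNT from feeders, and on vitronectin with these growth factors, cells can stay positive without it for at least four passages. Using them as negatives would make undifferentiated cells score as differentiated.

1. Plate two adapted lines with 2.5 µM IWR-1, 3 µM CHIR99021, both or neither. Withdrawal tests necessity, while the agonist tests WNT responsiveness.
2. Withdraw IWR-1 on feeders in parallel, to confirm that you can detect the familiar loss.
3. Assess growth, OCT4 and SOX2 after four to five passages, since earlier staining may miss a gradual decline. Expect CHIR99021 alone to give the only negative vitronectin culture.
4. Confirm that cells given both compounds stay positive, because rescue ties the loss to WNT.
5. Inspect the culture given neither, as results conflict between labs. If it fades, retain IWR-1 for maintenance and investigate leftover feeders or endogenous WNT.
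6. Set the threshold between the IWR-1 culture and a verified negative culture, so that scoring rests on observed marker loss.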